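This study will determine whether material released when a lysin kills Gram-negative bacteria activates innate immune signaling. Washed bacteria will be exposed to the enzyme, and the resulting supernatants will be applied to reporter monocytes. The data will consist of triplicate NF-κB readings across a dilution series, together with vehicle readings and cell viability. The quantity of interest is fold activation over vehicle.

The primary analysis will use unfiltered supernatant, because routine 0.22 µm sterilization can abolish a real response, possibly by retaining lysin-bound aggregates. A preparation will qualify only if 100 µL, plated after lysin neutralization, yields no colonies following at least overnight incubation at 37°C.

Since support for this effect is limited, matched filtrates will serve solely to quantify it. Loss will equal (unfiltered fold − filtered fold) / (unfiltered fold − 1), calculated for linear-range readings with clear unfiltered activation. An inactive filtrate will never count as evidence that killing is noninflammatory.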